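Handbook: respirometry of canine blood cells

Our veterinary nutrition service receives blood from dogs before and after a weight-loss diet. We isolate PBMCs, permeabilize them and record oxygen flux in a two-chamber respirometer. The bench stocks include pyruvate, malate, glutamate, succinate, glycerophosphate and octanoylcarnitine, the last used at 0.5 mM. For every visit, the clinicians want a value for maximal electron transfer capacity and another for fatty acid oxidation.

Use a separate chamber for each endpoint. In human PBMCs, octanoylcarnitine can reduce uncoupled flux on NADH-linked substrates plus succinate, so combining every fuel may understate the maximum. The evidence is thin, and dog cells need their own check.

1. Keep octanoylcarnitine out of chamber A, so that it cannot affect the capacity reading. Add pyruvate, malate, ADP, glutamate and succinate, and record ADP-stimulated capacity (P). Titrate uncoupler to obtain electron transfer capacity (E).

2. Keep chamber B coupled. Record flux with ADP and 0.1 mM malate, then add octanoylcarnitine followed by cytochrome c. Subtract the low-malate flux from the new rate to obtain fatty acid oxidation, because malate supports some respiration itself.

3. Add the remaining substrates from step 1 to B and uncouple. Call this rate maximal only if it matches A at otherwise equal substrate concentrations, because early addition also needs validation.

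4. Bring both chambers to an uncoupled state with succinate, glycerophosphate and rotenone. Titrate uncoupler again, since new substrates can shift its optimum. Unequal rates may indicate too little uncoupler. Equal rates cannot exclude inhibition of the NADH pathway, which rotenone blocks.

5. Finish with antimycin A and subtract the residual rate from E and P. If E is clearly below P, investigate inhibition, drift and uncoupler dosing.

6. Before routine work, inject octanoylcarnitine at the uncoupled plateau of pilot samples. Calculate the loss as 1 − (flux after/flux before), using antimycin-corrected readings close to the injection. Include a vehicle control, because drift can mimic inhibition. A fall alone does not show that a dog oxidizes fat poorly.

7. When cells fill only one chamber, follow step 1 or step 2 according to the main clinical question. To obtain both values from one chamber, first validate early addition in a few paired runs, because late addition cannot measure fatty acid oxidation capacity.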